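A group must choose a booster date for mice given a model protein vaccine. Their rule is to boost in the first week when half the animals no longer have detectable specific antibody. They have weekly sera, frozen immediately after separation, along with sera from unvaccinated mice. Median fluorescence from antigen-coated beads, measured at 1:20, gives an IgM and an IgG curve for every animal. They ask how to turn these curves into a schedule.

The date depends on a threshold crossing, so begin with how the signal arises.

1. Bound antibody would give a signal S above background B. Active complement probably blocks some secondary binding, leaving roughly B + fS, where f can be about one half to one tenth.
2. With cutoff C, detection requires S > (C − B)/f. Peak sera pass, but waning sera fail prematurely, so the booster is scheduled too early.
3. Dilution raises f but lowers S. That can rescue abundant IgG, yet leave scarce IgM undetected.
4. We therefore need to raise f while preserving S. Heat each serum once at 56°C for 30 minutes, then dilute 1:20.
5. Heating can also raise background. Recalculate C for each isotype as the mean plus three standard deviations of about 25 identically heated negatives.

Findings are inconsistent across laboratories, so first compare heated and unheated early, peak, late and negative aliquots from 1:20 to 1:160. If heating improves separation from negatives, remeasure the whole series that way and apply the booster rule to the new crossings.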